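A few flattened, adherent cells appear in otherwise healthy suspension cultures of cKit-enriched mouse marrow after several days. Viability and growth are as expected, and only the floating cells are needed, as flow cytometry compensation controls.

This is normal, and you can carry on using the cultures. The flattened cells are most likely macrophages, which readily develop from the myeloid progenitors in cKit-enriched marrow, or possibly a few stromal cells carried through the enrichment. With viability and growth as expected, they need no attention.

To harvest, swirl or pipette gently and take the floating cells without scraping or using trypsin. Leaving the adherent cells behind also helps your controls, since macrophages are quite autofluorescent. If you are keeping the culture going and they start to build up, just move the suspension to a fresh well at the next feed.

For compensation, use the same harvest for the unstained and single-stained tubes, and gate on a consistent scatter population so that positives and negatives have matching autofluorescence. Each positive should be at least as bright as in your experimental samples. Marker expression shifts in culture, and cKit staining in particular can dim in SCF, so use capture beads with the same antibody for anything weak or rare, especially keeping to the same lot for tandem dyes.

If you need a viability dye control, these cultures may have too few dead cells. Heat a small aliquot at 65°C for about five minutes, cool it, and mix it with live cells before staining.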